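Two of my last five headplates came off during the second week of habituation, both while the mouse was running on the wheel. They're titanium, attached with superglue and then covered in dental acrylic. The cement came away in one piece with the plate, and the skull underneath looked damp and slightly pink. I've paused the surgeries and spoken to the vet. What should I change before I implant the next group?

Most likely the glue never bonded to clean, dry bone. A damp, pink surface suggests that periosteum remained or tissue grew back underneath, and running then levered the plate off.

1. Scrape away all periosteum over the bonding area, clean with saline, stop any bleeding, and dry until the bone is uniformly matt.
2. Lightly score the skull, avoiding the sutures, and expose as much bonding area as you can without cementing over muscle.
3. Seal the skin edges with tissue adhesive before cementing, so that fluid cannot creep in.
4. Switch to an adhesive resin such as Super-Bond or C&B Metabond, because ordinary acrylic barely bonds to bone and superglue weakens when wet. Chill the mixing dish, cover all exposed bone and let it set fully.
5. Allow a week of recovery, then build up fixation from about five minutes. Check that the wheel turns freely, its height allows a natural posture, and the clamps don't twist the plate.

Pus, odour or soft bone would point to infection, which the vet should assess before you restart. Have the remaining three checked for movement or damp edges before fixing them again.

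Try the new method on a cadaver first. If a well-prepared implant still loosens, add two small anchor screws, provided your protocol allows them.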